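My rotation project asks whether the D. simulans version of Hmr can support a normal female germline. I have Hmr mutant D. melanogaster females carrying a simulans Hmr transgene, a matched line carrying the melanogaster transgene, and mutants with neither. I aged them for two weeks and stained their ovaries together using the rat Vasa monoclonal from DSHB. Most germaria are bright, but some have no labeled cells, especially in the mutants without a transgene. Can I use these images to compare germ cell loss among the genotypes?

You can use them as they are. The setting in which this antibody misleads is an F1 between melanogaster and simulans, where each species contributes a vasa allele. There, the youngest germ cells, through stage 3, may display only simulans Vasa, which the monoclonal fails to bind, so scoring needs a reagent that works in both species.

Your flies are melanogaster, and their only simulans gene is the Hmr transgene. Both copies of vasa encode the protein that the monoclonal recognizes, so the ordinary interpretation of an unlabeled germarium applies.

Have a colleague hide the genotypes on the files, then look through the entire depth of every intact germarium for Vasa-positive cells. Calculate each female's occupancy by dividing her positive germaria by all that you examined. Compare the three genotypes with females as the replicates, because ovarioles from one fly are not independent. When you write it up, give the antibody, the age and the way you picked ovaries. Higher occupancy with the simulans transgene than with no transgene would support rescue of this phenotype.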